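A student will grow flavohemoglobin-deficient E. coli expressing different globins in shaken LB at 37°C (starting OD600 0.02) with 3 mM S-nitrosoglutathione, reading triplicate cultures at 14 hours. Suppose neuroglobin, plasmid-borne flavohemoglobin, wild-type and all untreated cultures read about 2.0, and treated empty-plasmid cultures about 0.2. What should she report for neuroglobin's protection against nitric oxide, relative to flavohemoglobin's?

The obvious reading is that neuroglobin protects as well as flavohemoglobin, since both cultures reach ten times the empty-plasmid density. However, 2.0 is also where untreated cultures level off. Growing from 0.02 to 2.0 takes about seven doublings, or roughly four to five hours in LB. A weakly protected culture could therefore stall for several hours and still catch up by hour 14.

She should report that neuroglobin protects against S-nitrosoglutathione stress, but that its effectiveness relative to flavohemoglobin is unresolved because both reached the plateau. To rank them, she needs readings every 30 to 60 minutes, comparing lag times and growth rates with each strain's untreated control.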